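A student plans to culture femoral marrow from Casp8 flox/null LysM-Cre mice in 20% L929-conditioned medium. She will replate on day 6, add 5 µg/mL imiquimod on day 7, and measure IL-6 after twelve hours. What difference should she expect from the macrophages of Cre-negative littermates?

The cells must multiply while losing something that their precursors need. Such growth enriches whichever cells are spared, and the defect then appears mild. Yeast deletion libraries offer a precedent: a much-propagated strain can withstand stress that kills a new knockout, probably because compensated variants have replaced the original.

Here the spared cells are those that escape excision. With only one floxed allele to remove, Cre may eliminate caspase-8 early enough to kill progenitors. Caspase-8 deficiency is known to raise IL-6 in this assay, but she may see little difference and miss that effect.

She should use flox/flox LysM-Cre donors and 100 ng/mL recombinant M-CSF, adopting both because their separate contributions are untested. Deficient macrophages can develop this way without necrostatin-1 or Ripk3 deletion, either of which would suppress much of the cytokine phenotype. Since not every laboratory gets the same outcome, she should verify deletion by PCR and immunoblot on day 7. With loss confirmed, she can expect more IL-6 than in Cre-negative flox/flox controls.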